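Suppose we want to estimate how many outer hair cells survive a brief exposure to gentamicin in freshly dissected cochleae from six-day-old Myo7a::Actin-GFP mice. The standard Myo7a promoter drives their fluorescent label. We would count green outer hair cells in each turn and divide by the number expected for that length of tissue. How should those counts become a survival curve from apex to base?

A cell enters the count only if it is both present and labelled. For any turn, G = N × s × f, where G is the green count, N the starting number, s the surviving fraction and f the labelled fraction of survivors. Thus G/N equals survival only when f is near one.

In this line at six days, that condition fails for outer hair cells. Their expression is weak at the apex, occasional in the middle and essentially absent at the base, although inner hair cells express clearly. Even an undamaged base would therefore appear wiped out.

Estimate f before treatment from a few untreated day-six cochleae, counterstained for the hair cell marker MYO6 and imaged with fixed settings. Divide GFP-positive cells by MYO6-positive cells, separately for each cell type in each turn.

Dividing by f cannot rescue the basal estimate, because f is nearly zero. Live counting would need another driver, whose coverage remains uncertain until scored the same way. For this endpoint, calculate survival from MYO6-positive outer hair cells in treated versus matched untreated turns.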